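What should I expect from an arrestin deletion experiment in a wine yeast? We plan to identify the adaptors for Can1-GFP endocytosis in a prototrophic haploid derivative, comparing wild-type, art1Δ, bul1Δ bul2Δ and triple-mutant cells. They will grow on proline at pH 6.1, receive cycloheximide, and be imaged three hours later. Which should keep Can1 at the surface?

Best answer: Most people would worry about Bul2 covering for Bul1, but you are deleting both.

The broader difficulty is that you remove components and then ask only whether the job still gets done. Anything else capable of doing it will make those components look idle. Plant researchers meet this when they delete an immune receptor's recognition domain and still recover its target with it: other parts of the receptor maintain the association, so the assay hides what the domain does.

Your adaptors correspond to that domain, and internal fluorescence to the recovered target. I suspect that all four strains will internalise Can1, tempting you to cross off all three adaptors. That happens in the Σ1278b background when proline-grown cells get cycloheximide, although the data are limited and the mechanism is unknown. Your strain could differ.

In Σ1278b, the informative condition is growth on ammonium without Can1 substrates, where the response requires Bul1/2. Cycloheximide raises TORC1 activity there too, so you don't need proline's low baseline. Pilot all four strains on 10 mM ammonium sulfate alongside proline, with no arginine, lysine or histidine. Confirm that Can1 starts at the membrane, add 50 µg/mL cycloheximide, and compare with untreated cells. If your yeast behaves alike, both strains lacking Bul1/2 should retain surface Can1 on ammonium only. If proline is essential, try ammonium as the stimulus, with YPT6 deleted to prevent recycling.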